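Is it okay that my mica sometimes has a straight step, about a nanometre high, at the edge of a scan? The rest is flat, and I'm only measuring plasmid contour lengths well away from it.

Yes, that's fine. A single mica layer is about 1 nm thick, so a straight step of that height is almost certainly a cleavage step, where one extra sheet came away. It won't affect the contour lengths of plasmids lying on the flat terrace away from it.

The only thing to watch is image flattening. A step can skew the line-by-line fit and leave bands or a false slope, which matters because DNA is of similar height and automatic tracing often relies on a threshold. Crop the step out before flattening, or exclude it and the terrace beyond it from the fit, and skip any molecule that crosses it.

There's no need to remake these samples. If steps start turning up in most fields, press fresh tape evenly over the whole disc and peel it off in one smooth movement, looking for a complete, shiny sheet on the tape.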